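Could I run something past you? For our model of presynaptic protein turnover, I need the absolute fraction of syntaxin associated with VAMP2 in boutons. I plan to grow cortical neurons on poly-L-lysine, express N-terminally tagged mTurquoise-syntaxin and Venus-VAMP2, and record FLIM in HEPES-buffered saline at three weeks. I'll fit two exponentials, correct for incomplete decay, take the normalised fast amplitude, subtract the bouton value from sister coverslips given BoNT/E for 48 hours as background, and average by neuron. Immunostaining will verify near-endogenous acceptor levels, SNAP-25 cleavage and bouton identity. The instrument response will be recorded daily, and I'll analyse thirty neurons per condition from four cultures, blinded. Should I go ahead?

The fast amplitude counts tagged syntaxin molecules sitting close to a fluorescent Venus, which is narrower than the quantity your model needs. Your neurons still make untagged VAMP2, and syntaxin bound to it decays like free donor. If Venus-VAMP2 is present at about the endogenous level, roughly half the complexes will be invisible, and immature Venus will hide more. Verifying near-endogenous expression limits overexpression artefacts but does not remove this undercount.

The toxin control also does more than remove complexes. BoNT/E cleaves SNAP-25, leaving syntaxin and VAMP2 intact and potentially able to associate, either directly or with truncated SNAP-25. Subtracting that signal would discard some real association. Moreover, 48 hours of cleavage silences release, alters membrane recycling and can injure neurons, changing the protein densities that determine bystander FRET. Confirming cleavage therefore does not establish a valid zero.

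The tags worry me less. Both N termini face the cytosol, so Venus avoids quenching in the acidic vesicle lumen. Syntaxin's long N-terminal region may hold some bound donors beyond efficient transfer range, though, which would be another undercount. mTurquoise decays nearly monoexponentially, and your incomplete-decay correction and daily instrument response cover the main fitting hazards. Poly-L-lysine and HEPES saline should have little bearing on a brief recording.

I would make two changes before going ahead. First, measure the tagged share of bouton VAMP2 and divide the background-corrected amplitude by that share and by Venus's fluorescent fraction, using a tandem donor-acceptor construct to estimate the latter. Second, take the background from untreated neurons expressing a vesicle-targeted Venus-VAMP2 mutant unable to form SNARE complexes, at matched density. I am confident that the present plan risks a substantial underestimate, roughly twofold from untagged VAMP2 alone. Even the corrected value assumes equal binding by tagged and native proteins, and is safest in your model as an approximate lower bound.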